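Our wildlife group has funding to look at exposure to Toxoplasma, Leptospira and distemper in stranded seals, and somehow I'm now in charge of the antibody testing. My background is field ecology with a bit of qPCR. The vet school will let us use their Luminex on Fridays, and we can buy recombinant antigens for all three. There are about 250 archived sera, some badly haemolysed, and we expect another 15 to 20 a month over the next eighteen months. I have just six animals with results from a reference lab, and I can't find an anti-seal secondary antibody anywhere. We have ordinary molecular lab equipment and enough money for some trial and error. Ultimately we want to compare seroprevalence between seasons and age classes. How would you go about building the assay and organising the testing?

I'd build a three-plex indirect assay on magnetic beads, using biotinylated protein A/G and streptavidin-PE in place of an anti-seal antibody. Compare it with anti-dog IgG, which often cross-reacts with seals.

Your main obstacle is validation, since six animals can't establish cutoffs. Ask marine mammal labs for known positives and negatives now.

- Choose antigens. SAG1 for Toxoplasma, LipL32 for Leptospira and distemper nucleoprotein are sensible, though the last won't separate canine from phocine distemper.
- Couple each to its own MagPlex region using EDC/sulfo-NHS, starting around 5 µg per million beads, free of Tris. Add a BSA bead and an unrelated protein with the same tag and expression host to reveal nonspecific binding.
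- Freeze the beads at −80°C straight after coupling and blocking, since weeks at 4°C can push signals up or down for less stable antigens. Use single-run aliquots in PBS with 0.1% BSA, 0.02% Tween-20 and 0.05% azide, and don't refreeze. Your antigens may not all tolerate freezing, so compare thawed and refrigerated beads on a positive serum titration the next day, and couple any that fail fresh as needed.
- Titrate your reference sera from 1:50 to 1:3,200 in PBS with 1% BSA and 0.05% Tween, choosing the dilution with the best separation.
- Start with 1,500 beads per region per well. Shake with serum for an hour, then 1 µg/mL detector and 4 µg/mL streptavidin-PE for 30 minutes each, washing on a magnet after each step. Read at least 50 beads per region.
- Score haemolysis, and spike clean sera with lysed seal red cells to find what's tolerable.
- Send 40 to 60 sera spanning your signal range for Toxoplasma agglutination, Leptospira microscopic agglutination and virus neutralisation, then set cutoffs.

Allow about three months for development. The archive then fits on seven or eight plates in duplicate, with new arrivals batched quarterly. Mix seasons and ages across plates, and include blanks and negative, weak and strong pools, frozen in single-use aliquots for the whole study. Plan on new beads about every six months, though frozen shelf life is uncertain, so chart the pools for each antigen to catch drift that could mimic a seasonal effect. Overlap bead batches before switching.

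If an antigen fails validation, outsource that test. For Toxoplasma, a multispecies ELISA is another option once checked in seals.

Model season and age together, remembering that pups may carry maternal antibodies and that stranded seals are a biased sample. Handle all sera as potentially infectious.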